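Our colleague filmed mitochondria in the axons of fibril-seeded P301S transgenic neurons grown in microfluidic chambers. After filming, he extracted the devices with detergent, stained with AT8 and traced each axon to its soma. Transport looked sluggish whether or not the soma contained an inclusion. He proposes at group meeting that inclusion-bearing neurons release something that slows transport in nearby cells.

Those slow axons may have tau pathology of their own. Seeding can produce extensive diffuse and punctate AT8 staining that detergent washes out, making affected cells look like bystanders. This observation has little replication, labs report mixed functional effects, and its relevance to transport needs testing in his chambers.

The essential comparison is between inclusion-negative neighbours and unseeded P301S neurons, with seeded and unseeded wild-type devices alongside.

He should also fix spare seeded and unseeded P301S devices in 4% paraformaldehyde before any detergent, then permeabilise and stain. If AT8 distinguishes them, he can drop extraction and score three groups blind: cells with inclusions, cells with early pathology above the unseeded baseline, and apparently unaffected cells. The last group must be at baseline in every traceable process, including the filmed axon. If both conditions stain strongly, he should use MC1, pFTAA or extraction and score only whether inclusions are present.

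Even slow transport in apparently unaffected cells would not prove a released factor, because undetected pathology or network effects could explain it.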